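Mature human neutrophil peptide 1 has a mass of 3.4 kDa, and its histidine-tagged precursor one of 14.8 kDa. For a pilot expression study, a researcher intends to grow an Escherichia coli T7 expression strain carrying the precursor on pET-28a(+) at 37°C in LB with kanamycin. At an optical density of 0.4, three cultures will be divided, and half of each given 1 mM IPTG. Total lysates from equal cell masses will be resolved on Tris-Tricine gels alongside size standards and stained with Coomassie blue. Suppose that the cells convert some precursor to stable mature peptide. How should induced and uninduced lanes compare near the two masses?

Let's follow the protein into the lanes. IPTG switches on T7 transcription, the precursor accumulates, and some becomes stable mature peptide. Tris-Tricine gels can resolve both sizes, and loading equal cell masses allows for any slowing of growth after induction.

Could we mistake a host peptide for HNP-1? Each uninduced lane comes from the same culture, so ordinary host peptides should appear on both sides. A false band would have to be induction-dependent, abundant enough for Coomassie and about the right size. A precursor fragment could qualify, so position alone would not prove identity. But we are supposing that mature peptide forms, and a comigrating fragment would only add to its signal.

Would we see enough of it? The mature peptide carries only about a quarter of the precursor's mass. As a rough example, if a lane would hold 2 µg of precursor and a fifth is converted, we get about 0.1 µg of peptide, enough for a faint band. Very slight conversion could be missed, and we should fix the gel promptly so the peptide does not wash out.

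We therefore expect induced lanes to show a new or much stronger band near 14.8 kDa and a second, probably fainter, band near 3.4 kDa. Uninduced lanes should show host background at both positions, perhaps with a trace of precursor from leaky expression. That pattern is consistent with expression and partial processing, and mass spectrometry could later confirm the small band's identity.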